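Dear colleague,

It is tempting to dismiss a soil bacterium that releases almost no iron-binding compounds when fed succinate. Give it glucose, though, and it may prove an excellent producer, while another strain does best on benzoate. A contest held in one medium partly measures how well that medium suits each entrant.

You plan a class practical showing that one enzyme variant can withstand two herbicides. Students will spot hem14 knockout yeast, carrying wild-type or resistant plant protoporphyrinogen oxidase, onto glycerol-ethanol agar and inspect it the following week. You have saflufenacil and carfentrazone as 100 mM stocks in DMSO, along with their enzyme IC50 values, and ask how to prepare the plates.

You too have dissimilar entrants, and any single recipe may leave one unable to perform. Your herbicides are the soil strains, and acidity is their diet, although the chemistry differs. Saflufenacil happens to work better at pH 3, probably through easier uptake, and carfentrazone at pH 6. With one batch of agar, your class could see both strains flourish and declare both resistant.

So set the pH separately for each herbicide, and expect to need hundreds of times the IC50. Begin with 5 mL of saflufenacil stock per litre at pH 3 (500 µM), and 1 mL of carfentrazone stock per litre at pH 6 (100 µM). Acidify after autoclaving and cooling, and pour controls with matching pH and DMSO. Before class, try wild type at both pH values in twofold dose steps, and keep the conditions that nearly stop it growing.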